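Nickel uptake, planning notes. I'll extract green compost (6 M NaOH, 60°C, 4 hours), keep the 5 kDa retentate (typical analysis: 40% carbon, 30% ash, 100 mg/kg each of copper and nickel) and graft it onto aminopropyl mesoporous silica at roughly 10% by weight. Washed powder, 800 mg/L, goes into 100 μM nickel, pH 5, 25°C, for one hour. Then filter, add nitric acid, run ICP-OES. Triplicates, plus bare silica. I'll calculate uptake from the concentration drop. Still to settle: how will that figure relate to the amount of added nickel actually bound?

The extract carries its own nickel, which could leach out and make uptake look smaller. At 10% loading, though, 800 mg/L of powder contains 80 mg/L of extract, contributing at most about 8 μg/L nickel, or 0.14 μM. Against 100 μM added, even complete release is only 0.14%, below ordinary ICP-OES precision. Copper is similarly negligible and is read at separate wavelengths. Any competition from ash ions surviving the wash would change actual binding, which the measurement would correctly reflect. Nickel hydroxide won't precipitate at pH 5.

The concentration drop will therefore match the added nickel bound after one hour, within analytical error. Each 10 μM drop represents 12.5 μmol/g, or about 0.73 mg/g.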